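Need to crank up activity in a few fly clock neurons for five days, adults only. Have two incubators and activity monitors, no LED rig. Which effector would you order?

I'd order UAS-dTrpA1. It opens with warming above roughly 25 °C, so your incubators give you adult-only, reversible activation with a single cross.

- Raise the crosses at 18 to 21 °C and keep the adults cool until the experiment.
- Load about 32 males per genotype, aged three to five days, and entrain them in 12:12 light and dark at 21 °C. Discard the first day and record three baseline days.
- Shift to 28 °C for five days, then return to 21 °C for three recovery days. Pilot 27 and 29 °C if you can, since more heat drives the cells harder but also disturbs behaviour more.
- Run driver-only and effector-only controls in matched backgrounds, and keep a duplicate set of all genotypes cool in the second incubator.

The main catch is that temperature itself resets the clock and redistributes sleep, so compare each genotype's change from baseline against the heated controls. Make the shift at the same circadian time in every run. If you want free-running period, release the flies into constant darkness, though five days gives only a rough estimate.

Firing may also adapt over five days, so analyse each day separately. If the effect fades, try daily warm blocks, remembering that these will entrain the clock.

The alternative is UAS-NaChBac with tub-Gal80ts, raised at 18 °C and induced at 29 to 30 °C. It's worth trying if TrpA1 wears off, but it takes a day or more to build up, reverses slowly and produces long plateau depolarisations instead of simply more spikes. In Kenyon cells it can suppress spiking even while axonal calcium looks normal. Clock neurons may differ, so before calling it activation, have someone patch them on day five and count spikes against injected current. If temperature shifts would spoil your readout, use NaChBac with a GeneSwitch driver and RU486, provided one exists for your cells, and check for leak without drug.

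Put a temperature logger beside the monitors, because a degree matters with TrpA1. Add a tray of water and be generous with the food, as tubes dry quickly in the warm.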